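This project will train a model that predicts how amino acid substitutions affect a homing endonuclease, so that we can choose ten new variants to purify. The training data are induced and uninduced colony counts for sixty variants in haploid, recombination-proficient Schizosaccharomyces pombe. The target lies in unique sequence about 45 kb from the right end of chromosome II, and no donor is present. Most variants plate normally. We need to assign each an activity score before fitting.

We will withhold these counts from the model, because they could label excellent enzymes as inactive. A cell can discard a dispensable tip, degrade roughly 20 kb inward to a repeat, and acquire a new end by recombination. Almost every cut cell can survive.

1. We will check for essential genes distal to the target. If there are none, we will search inward, up to the first essential gene, for repeats shared with chromosome ends.
2. We will measure cutting by active and inactive enzymes during the first hours, using quantitative PCR across the site normalized to an uncut locus. Efficient cutting with normal plating will disqualify the existing counts.
3. We will retest the variants with the target at lys1, after confirming that cutting there kills and that no direct repeats flank it nearby.
4. We will calculate survival as induced divided by uninduced colonies, normalized to a no-site control. Lower survival will mean higher activity, and we will shorten induction if strong variants tie.

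Only these new scores will be used to fit the model and choose proteins.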